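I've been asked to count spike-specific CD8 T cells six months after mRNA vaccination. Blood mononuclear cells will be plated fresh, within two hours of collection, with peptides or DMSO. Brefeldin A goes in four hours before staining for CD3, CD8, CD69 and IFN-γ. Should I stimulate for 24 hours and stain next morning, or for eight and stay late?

Freezing damage is the usual worry, but these cells are never frozen. What bothers me is trusting one label to mean the same thing in two different states. Change the setting and other populations may acquire it. A genetic label for mouse vessel lining, for instance, also marks nonvascular tissue in the placenta, exaggerating the vasculature.

My label is IFN-γ, and any indirectly activated cells would make memory look more durable than it is.

That happens by 24 hours: IFN-γ from specific T cells sets off mucosal-associated invariant T (MAIT), γδ and NK cells, which can become the main producers. Requiring CD69 keeps them, and subtracting DMSO misses them because they depend on the peptide response. I'll stay late and stop at eight hours. Any longer run will need TCRγδ+ and Vα7.2+CD161-high cells removed from the CD3 gate before I select CD8.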